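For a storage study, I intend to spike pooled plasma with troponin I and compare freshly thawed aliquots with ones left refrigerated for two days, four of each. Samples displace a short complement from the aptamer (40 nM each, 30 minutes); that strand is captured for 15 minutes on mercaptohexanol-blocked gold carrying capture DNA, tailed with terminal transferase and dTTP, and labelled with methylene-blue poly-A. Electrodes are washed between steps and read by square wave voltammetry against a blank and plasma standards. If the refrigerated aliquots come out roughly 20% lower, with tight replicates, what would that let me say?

Troponin binding frees the short strand, the electrode captures it, and the tail recruits methylene blue, so current tracks how much troponin the aptamer can recognise. Could other plasma proteins release that strand or foul the gold? They might a little, but both sets come from one pool, and your plasma standards account for that background. Adsorbed protein also gives the transferase nothing to extend, and the blocking and washes limit what stays. To fake your result, the background itself would have to change over two cold days by a fifth of the spike's response. That seems unlikely when the bulk plasma proteins are quite stable over that time.

So, with concentrations read from the standard curve, you could say that two days of refrigeration lowered measurable troponin I by roughly 20% relative to freshly thawed aliquots. That is plausible for a protein prone to proteolysis and adsorption. Report the difference with its confidence interval, four aliquots per condition and the storage temperature, as applying to this spiked pool and assay.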